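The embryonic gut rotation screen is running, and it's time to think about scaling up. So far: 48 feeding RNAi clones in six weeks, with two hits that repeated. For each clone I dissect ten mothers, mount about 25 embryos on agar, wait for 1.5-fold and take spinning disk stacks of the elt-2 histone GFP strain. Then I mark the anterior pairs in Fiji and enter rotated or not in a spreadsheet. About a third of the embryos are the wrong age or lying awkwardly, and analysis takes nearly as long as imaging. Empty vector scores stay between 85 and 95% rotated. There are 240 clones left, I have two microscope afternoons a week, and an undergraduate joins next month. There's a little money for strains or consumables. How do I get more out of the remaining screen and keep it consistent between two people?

Change your readout before scaling up. Nuclei can lie dorsal and ventral in rings that never rotated, so histone GFP can miss strong defects, and retesting hits won't recover them. Spend the money on a strain with gut and general membrane reporters in different colours, then on fresh IPTG plates and multiwell slides. Establish your baseline again, confirm that you detect nearly universal int3 and int4 failure in unc-6 mutants, and rescreen the first 48 clones.

Reslice through int2, int3 and int4. Call a ring rotated when both cell boundaries have moved the same way off the midline, leaving one cell dorsal and one ventral.

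At eight clones a week that makes 36 weeks, but recovering the lost third will help. Try replacing dissection with a timed lay. Let 20 to 30 RNAi mothers lay for an hour, remove them, and mount the eggs about four hours later at 20°C, adjusting after a pilot. Stagger the clones so they reach 1.5-fold in turn, and keep dissection for those that lay poorly. Save positions only for embryos of the right age and orientation, chosen in transmitted light before seeing the GFP. Record arrested and malformed embryos separately so that you don't discard a phenotype.

Next, screen in two passes. Score twelve usable embryos per clone and retest any with three or more unrotated. With a 10% background, that sends about 11% of inactive clones to retesting and catches about 98% of those that block rotation in half the embryos. It catches only about 75% at 30% penetrance, so keep larger samples if you want hits that weak, and adjust the cutoff to your new baseline. Retest with 30 to 40 embryos on fresh plates, and sequence the confirmed clones.

For analysis, have a Fiji macro open cropped, resliced stacks under coded names and log one keypress per ring for rotated, unrotated or unscorable. Save time-lapse for hits, to check direction.

Start the undergraduate on plates and mounting while you image. Write a one-page scoring guide with borderline examples, then independently score fifty membrane stacks, including plenty of unrotated ones, aiming for 90% agreement in each class. Keep double-scoring a tenth thereafter. Run empty vector every session and a known hit with each plate batch, repeating batches where either clearly fails.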